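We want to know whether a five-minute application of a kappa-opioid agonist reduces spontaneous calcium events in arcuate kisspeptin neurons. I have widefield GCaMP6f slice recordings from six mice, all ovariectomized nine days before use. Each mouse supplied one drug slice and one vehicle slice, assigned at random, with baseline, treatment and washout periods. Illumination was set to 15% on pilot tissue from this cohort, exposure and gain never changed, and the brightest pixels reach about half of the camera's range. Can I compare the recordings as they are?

A hasty analysis would count every neuron as an independent replicate and overstate your certainty. The recordings themselves are suitable for an ordinary comparison at fixed settings.

Shared settings become a concern when intact and gonadectomized animals are compared. Gonadectomy can make these neurons severalfold brighter at rest, so light chosen for intact slices may saturate the camera when gonadectomized slices respond. All your mice had the same surgery at the same interval, and you chose the light on that tissue. That source of mismatch is absent, and your peaks have ample room. Keep the settings and proceed as usual.

1. Correct any movement, outline the cells and subtract background from each trace. Apply the same inclusion rules to drug and vehicle slices, ideally without knowing which is which.
2. Estimate each cell's resting fluorescence, F0, from event-free frames before treatment. Calculate ΔF/F0 = (F − F0)/F0, handling any slow drift in the same way for all slices.
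3. Detect events using a threshold scaled to each cell's baseline noise, with the same multiplier throughout. Inspect some traces to confirm that the detections are sensible.
4. Count events per minute in equally long baseline, treatment and washout windows, allowing for the time the solution takes to reach the chamber.
5. Subtract each cell's baseline rate from its treatment rate, and average those changes within each slice.
6. For each mouse, subtract the vehicle slice's change from the drug slice's change. Report the mean of these six differences with its confidence interval. A mixed model with cells nested in slices and mice is another option.
7. Examine the vehicle traces for bleaching or rundown, and see whether activity returns during washout.

A larger fall with the agonist than with vehicle supports suppression of calcium events in ovariectomized tissue, and recovery during washout would strengthen that reading.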